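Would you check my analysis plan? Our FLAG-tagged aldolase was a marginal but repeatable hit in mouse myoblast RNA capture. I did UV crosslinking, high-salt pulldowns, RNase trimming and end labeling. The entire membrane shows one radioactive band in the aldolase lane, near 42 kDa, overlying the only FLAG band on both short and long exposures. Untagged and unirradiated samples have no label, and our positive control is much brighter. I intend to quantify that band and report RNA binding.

A band like this arises when UV joins a protein to RNA it touches and the kinase labels the stub left after digestion. With marginal hits, that label sometimes sits on a minor form far from the bulk protein. One then has to match it to a tag band, score it separately and exclude cleavage after lysis, even if the form appears without UV.

Your whole lane contains just one labeled band, and it coincides with the only FLAG species even on long exposure. There is no second form to assign, so your plan is right.

Subtract local background from the 42 kDa radioactivity and divide by the FLAG signal from an unsaturated image of the same membrane. Do this for each biological replicate, and show the full lanes with their controls. You can report UV-dependent RNA crosslinking at the expected mass without retagging or protease tests.

Just avoid ranking affinities against the brighter positive control, because brightness also depends on crosslinking and labeling efficiency.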